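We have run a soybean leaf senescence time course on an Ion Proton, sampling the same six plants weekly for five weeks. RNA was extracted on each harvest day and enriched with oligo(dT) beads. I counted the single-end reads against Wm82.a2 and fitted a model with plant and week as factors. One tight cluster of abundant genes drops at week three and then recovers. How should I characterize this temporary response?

Oligo(dT) beads let some ribosomal RNA through, and the amount can vary between preparation days. Those reads land on dozens of ribosomal DNA segments that Wm82.a2 treats as genes. On any sequencer, one cleaner batch can therefore create a whole cluster that passes significance, fold-change and abundance thresholds.

Establish what your cluster contains before naming a response. Run barrnap on the assembly, intersect its predictions with the gene coordinates, and check transcripts against organellar rRNAs as well. Tally the matching models separately in every cluster, leaving ribosomal protein genes among the real mRNAs.

Next, divide each library's rRNA reads, counted once each, by its total reads to get f. Relative to mRNA, the matching models should follow f/(1−f) across the weeks. Exclude them, renormalize, refit and recluster, then give cluster sizes both ways. Examine any surviving gene that follows f among plants within a week.

Support for this approach is thin, so let your own plots decide its importance. Because week and extraction day coincide, only a separate assay of unselected RNA could support a true rRNA dip.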